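Is a stored sample still the sample that was put away? Certain proteins condense into droplets once their solubility tag is removed. After an hour, arginine can redissolve them fairly readily, but after a day it works less well, probably because the molecules have settled into more persistent arrangements.

Culture medium can also alter unattended. With millimolar keto isoleucine present, it can lose the vitamin riboflavin before cells are added, apparently through faster degradation, although the mechanism is unknown. The recipe then overstates what the cells receive.

In each case, components left together continue to interact at the expense of the starting form. Consider a worked case.

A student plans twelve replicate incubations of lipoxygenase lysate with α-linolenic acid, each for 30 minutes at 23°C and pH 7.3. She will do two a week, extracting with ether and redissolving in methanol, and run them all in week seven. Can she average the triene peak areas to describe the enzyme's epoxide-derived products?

Her extracts, like the droplets, will differ in age. Like the medium, they contain an addition presumed inert, namely methanol, and a vulnerable component, the epoxide. Older vials should hold less epoxide and more solvent adduct. Averaging would list those adducts as enzyme products and treat storage time as replicate scatter.

Neither analogy can tell us that any epoxide reaches the vial. That is a particular property of this 15,16-epoxytriene, which apparently survives incubation and extraction in part, whereas leukotriene A4 hydrolyses within seconds. Methanol slowly opens it to equal amounts of two 9-methoxy-16-hydroxy acids.

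She should analyse each week's extracts promptly, keeping methanol contact brief during reduction and esterification. Failing that, she should store them in about 1 mL of dry acetonitrile under argon at −80°C, and verify this untested method against fresh aliquots before pooling results.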